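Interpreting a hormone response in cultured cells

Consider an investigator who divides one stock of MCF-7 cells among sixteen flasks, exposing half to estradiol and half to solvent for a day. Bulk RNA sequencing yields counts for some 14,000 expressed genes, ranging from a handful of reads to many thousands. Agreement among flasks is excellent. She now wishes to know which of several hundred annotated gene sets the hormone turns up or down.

Examine dispersion and the relation of score to count before selecting an enrichment test, and prefer preranked GSEA if scores spread out as counts increase.

The reason lies in GSEA's signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2). A gene with mean μ and dispersion α has standard deviation √(μ + αμ²). When α is 0.1, a doubling scores about 1 whether the gene averages 100 reads or 10,000. When α is 0.001, the scores become roughly 3 and 10. A few abundant responders can then supply most of a set's enrichment score. Phenotype permutation, the conventional test, builds its null from mixed groups in which these extremes vanish. Unremarkable sets consequently pass, even in well-replicated experiments.

Begin by fitting gene dispersions to the raw counts with edgeR. The danger is substantial at about 0.01 or below and fades quickly as dispersion rises. Next, obtain SNR from counts normalized by the median-of-ratios method, arrange the genes by mean count, and display successive groups of 1,000 as boxplots. Some broadening is expected up to a few tens of reads. Steady broadening beyond that indicates bias, and should govern the decision when dispersions are intermediate.

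Where bias is present, rank every expressed gene by signed SNR and run the preranked analysis with gene-set permutation. Choose the classic, unweighted statistic, under which an enormous score contributes only its rank. Where spread is constant and dispersions largely exceed 0.1, phenotype permutation remains appropriate.

Finally, examine whether each significant set owes its leading edge to a few highly expressed genes. Random sets of equal sizes offer a further control, since almost none should attain an FDR under 0.05. They cannot, however, reveal the inflation that correlated genes cause under gene-set permutation. Which approach makes fewer errors overall is an open question, so corroborate central conclusions with a correlation-aware competitive test such as camera.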